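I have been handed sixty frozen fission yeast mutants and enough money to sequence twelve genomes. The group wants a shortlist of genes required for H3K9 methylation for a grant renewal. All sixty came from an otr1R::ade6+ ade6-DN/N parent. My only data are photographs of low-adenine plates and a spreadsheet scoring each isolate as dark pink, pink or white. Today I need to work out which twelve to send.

My gene list will depend mostly on which shade I treat as complete loss. Sending the whites would make sense with ade6-m210, where clr4∆ is nearly colorless. With ade6-DN/N, though, clr4∆ is plainly pink despite having no H3K9 methylation. By choosing whiter isolates, I could spend the budget on chaperone and RNA polymerase II mutants, or on cells that have silenced the pigment gene ade5.

I will therefore replate everything beside the parent and an ade6-DN/N clr4∆ strain, then shortlist whatever matches clr4∆. The color evidence is qualitative and labs do not all agree, so I need to see that control myself. The whites can stay frozen.

RNAi mutants will be pink too, so I will measure tlh RNA, which rises strongly with general heterochromatin loss but stays largely silent in RNAi mutants. Then I will run H3K9me2 ChIP at dg and tlh against act1. Isolates at background for both get the first sequencing slots. Those retaining partial dg signal and normal tlh signal come next, labeled as probable RNAi mutants.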